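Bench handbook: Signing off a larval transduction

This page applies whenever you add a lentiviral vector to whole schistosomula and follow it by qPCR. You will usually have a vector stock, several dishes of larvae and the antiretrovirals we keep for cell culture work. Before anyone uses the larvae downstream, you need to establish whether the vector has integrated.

1. Do not fail a batch because a drug had no effect. Transduced schistosomula can give an equal or higher provirus signal under antiretrovirals. Replacing AZT with nevirapine, which needs no activation, is no dependable remedy. The evidence is narrow, so test sensitivity afresh in other stages or species.

2. Split DNase-treated vector, hold half at 65°C for two hours, and dose equally. This control needs no drug delivery. At 24–48 hours, its early and late cDNA should approach background. Persistent signal suggests carryover.

3. Preamplify from vector to host retrotransposons using two independent anchor sets, then run vector qPCR. Divide by copies in equally diluted, unamplified DNA to gauge host-linked vector. Active should clearly exceed heated.

4. Sequence vector–genome junctions, since heating cannot exclude DNA carried by intact particles. Demand the vector end plus 30 or more uniquely mapped host bases at mapping quality 30. Deduplicate and merge within 250 bases to avoid overcounting.

5. List separately the joins directly at the long terminal repeat's terminal CA, which mark integrase activity. Sign off when these exist and heating abolishes the signal.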